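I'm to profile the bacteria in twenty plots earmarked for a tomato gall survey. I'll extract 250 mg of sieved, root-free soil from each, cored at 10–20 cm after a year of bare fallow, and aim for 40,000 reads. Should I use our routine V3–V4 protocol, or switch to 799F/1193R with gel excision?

The connection with galls makes me ask whether anything abundant will share my target's marker, since that can divert most of the reads. In gall tissue, organelle rRNA genes can take over 90% even with discriminating primers and size selection. Labs' results vary, which is why tissue needs a pilot and, if host reads persist, host-matched C3-spacer blockers.

But that requires an extract dominated by plant DNA. Mine will come from fallow soil without roots, where bacterial templates far outnumber organelle ones. Switching would add gel work to remove something that is barely there.

I'll use routine V3–V4 on all twenty plots, without blockers or extra depth, and read the bacterial share off the usual taxonomy summary.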